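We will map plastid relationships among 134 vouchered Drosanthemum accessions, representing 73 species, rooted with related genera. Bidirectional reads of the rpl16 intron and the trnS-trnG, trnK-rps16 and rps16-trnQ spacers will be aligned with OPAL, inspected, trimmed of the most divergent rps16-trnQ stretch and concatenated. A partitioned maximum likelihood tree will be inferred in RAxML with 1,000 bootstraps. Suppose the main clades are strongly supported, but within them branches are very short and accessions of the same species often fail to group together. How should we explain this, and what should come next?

We will accept the main clades as plastid lineages and attribute the poor resolution within them to too little sequence divergence, consistent with recent, rapid diversification. The next step is to sequence many nuclear loci, for example by target capture, keeping several accessions per species.

Very short branches mean that few substitutions separate the accessions, so conspecific samples will often fail to group simply for lack of shared changes. Retained ancestral haplotypes and plastid capture through hybridisation may contribute, but one plastid tree cannot distinguish them or justify redrawing species.

Could concatenation be hiding conflict? All four regions belong to one effectively non-recombining genome, usually inherited from one parent, so they share a history. The alignment will have been inspected and its most doubtful stretch removed. Different partitioning might shuffle weak nodes, but is unlikely to overturn strongly supported clades, so the combined analysis stands.

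We will recheck vouchers for any strongly supported misplacements, then use the nuclear data for coalescent species trees and tests of introgression.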